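In cocoa butter rich in β/β′ crystals, the usual three-term fit of the NMR free induction decay (FID) reports α crystals that X-ray diffraction does not show. With a Gaussian for α, a liquid term and one damped sinc fixed at A = 0.2 µs⁻¹ for β/β′, expect roughly a fifth of the signal to be called α. At about one-third solids, the fit can name the wrong dominant form. One fixed sinc may be too rigid, leaving the Gaussian to absorb the remainder, or its constants may simply be badly set. Neither explanation is established, but the following distribution fit removes most of the excess α.

1. Record about 100 µs of FID, followed by a CPMG echo train covering the liquid decay.

2. Fit the whole decay, freeing only the non-negative amplitudes of these functions:
   - For α, use exp[−½(t/T)²] with 20 linearly spaced T values from 11 to 13 µs.
   - For β/β′, use exp[−½(Bt)²]·sin(At)/(At) with 40 linearly spaced A values from 0.145 to 0.190 µs⁻¹.
   - Add three sets of exp(−t/T), each with 100 logarithmically spaced T values, covering 17–45 µs for further β/β′, 50 µs–2 ms for semisolid and 2 ms–1.2 s for liquid.

3. A workable way to set B is to optimise it on your own data, starting near 0.06 µs⁻¹, then fix it.

4. Sum the amplitudes in each class, pooling both β/β′ sets, and divide by the total. Treat the fractions as semi-quantitative, and confirm important calls by diffraction.

To skip the echoes or test another fat, run the usual fit on α-free β/β′ controls spanning your temperatures and solids contents, plus an α-rich control. Well-tempered cocoa butter serves at 15–25 °C, but colder samples may hold a little real α. Keep the usual fit if the α-free controls read near zero and the α-rich one reads mainly α. Otherwise, try the distribution fit on the same controls. This detects false α without showing its cause.

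The advantage is known for one cocoa butter at 0–25 °C on one 23 MHz instrument and is not established for other fats. The distribution fit is no better in α-rich samples, and both fits assign about a fifth of the signal to β/β′ where diffraction shows only α. Keep the usual fit for total solids, or for telling nearly all-α from well-tempered cocoa butter at about 60% solids or more. Use the distribution fit for the α fraction in β/β′-rich cocoa butter, or the dominant form at low solids.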